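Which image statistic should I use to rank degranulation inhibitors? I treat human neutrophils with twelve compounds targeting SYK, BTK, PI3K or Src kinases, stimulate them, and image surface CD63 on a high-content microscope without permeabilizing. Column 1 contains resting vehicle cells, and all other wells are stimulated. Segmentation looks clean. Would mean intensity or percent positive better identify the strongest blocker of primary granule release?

**Best answer:** Your compounds hit different signaling steps, and how faithfully CD63 follows release depends on what you inhibit. One compound might shut off myeloperoxidase (MPO) secretion with about half the staining left, while another lowers both together. A microscope sees CD63 delivered by other vesicles just as a cytometer does, so neither statistic secures the ranking.

Repeat the plate and collect the medium, after chilling and spinning, before you stain. Measure MPO by ELISA, trying a 1:30 to 1:50 dilution first. Include a viability dye and drop toxic compounds, since leakage resembles secretion.

Also give every compound an unstimulated partner well. Column 1 cannot reveal a drug that dims resting cells, and you would mistake that dimming for inhibition. Short exposures may shift baselines less than knockouts do, and the partner wells will tell you.

With Δ meaning stimulated minus matching unstimulated, use 100 × (1 − Δdrug/Δvehicle). Sort by MPO inhibition averaged across at least three independent runs, and list both image statistics next to it. Evidence on the mismatch is slim, so that comparison is also your check on whether imaging alone will do next time.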